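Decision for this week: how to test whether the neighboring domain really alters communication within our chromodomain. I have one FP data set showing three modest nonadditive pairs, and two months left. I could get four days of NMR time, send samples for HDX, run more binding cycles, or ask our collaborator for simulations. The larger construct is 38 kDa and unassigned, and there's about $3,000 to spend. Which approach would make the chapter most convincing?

I'd run more binding cycles, because your claim depends on showing that coupling changes when the neighboring domain is present.

1. Spend three weeks preparing wild type, singles and doubles for your best two pairs in both constructs, checking folding by thermal melt. If your peptide is minimal, order natively extended versions now, since length or dye proximity can change coupling even at similar affinity.
2. Run four independent, side-by-side FP replicates across two preparations, with both lengths.
3. Report the difference in coupling between constructs with its confidence interval, treating one seen with only one peptide as specific to that ligand. Errors of 0.1 kcal/mol per binding energy give about 0.3 on that difference, so even a null result sets a useful limit.

Reserve the last two weeks for writing. If the difference holds, leftover money could buy HDX to locate affected regions. Four NMR days won't assign 38 kDa, so take them only if isolated chromodomain assignments should transfer. Free simulations are welcome support, but don't wait for them.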